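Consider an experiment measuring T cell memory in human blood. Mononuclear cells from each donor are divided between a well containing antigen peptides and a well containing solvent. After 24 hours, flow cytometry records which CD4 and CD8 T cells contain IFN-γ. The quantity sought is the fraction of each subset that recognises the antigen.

An IFN-γ+ cell in a day-long culture need not have recognised peptide. IFN-γ from specific T cells activates MAIT, γδ and NK cells, which can become the majority of producers.

Let MAIT cells occupy a fraction f of the CD8 gate. Let c and m be the peptide-induced responding fractions of conventional and MAIT cells, and b the background. Ignoring γδ cells, which add a similar term:

Peptide well = b + (1 − f)c + fm.

Solvent well = b.

Subtraction therefore leaves (1 − f)c + fm. For illustration, f = 4%, m = 10% and c = 0.1% give about 0.5%. Requiring CD69 preserves fm, because bystanders express it.

Recovering c requires making either m or f negligible. Stimulating for about eight hours does the first. For the second, gate live CD3+ singlets, remove TCRγδ+ and Vα7.2+CD161-high cells, and then gate CD4 and CD8. Divide IFN-γ+ counts by these remaining parents and subtract equivalently gated solvent values.

Support comes from spike peptides, so compare both durations when using other antigens.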